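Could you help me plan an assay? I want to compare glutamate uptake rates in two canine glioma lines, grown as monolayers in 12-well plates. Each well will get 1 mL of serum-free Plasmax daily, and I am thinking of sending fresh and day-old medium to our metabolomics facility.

First find out how long the glutamate lasts. Established human patient-derived glioblastoma monolayers strip this medium's roughly 100 µM within about 3 hours, probably leaving 21 hours with little. Their day-old medium therefore measures supply.

Findings vary between labs, and dog cells need their own check. Sample at 0, 1, 3 and 24 hours beside coated cell-free wells. If glutamate falls steadily and stays abundant, keep your plan. If it empties, follow the practical, though not formally validated, approach: sample the initial linear decline repeatedly, subtract cell-free loss, and calculate loss per hour × volume ÷ protein.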